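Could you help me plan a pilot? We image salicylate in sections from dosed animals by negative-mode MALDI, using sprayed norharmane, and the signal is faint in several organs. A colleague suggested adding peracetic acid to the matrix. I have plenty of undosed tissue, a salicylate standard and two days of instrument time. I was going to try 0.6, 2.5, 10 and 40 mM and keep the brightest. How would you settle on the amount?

I would put all four concentrations close to 5 mM. Around there you can hope for roughly twice the signal, but 1 mM does little and 10 mM is already worse than adding nothing. Your series jumps from 2.5 to 10 mM, so it could miss the benefit entirely. Crystallization is probably part of the reason: the right amount gives small, uniform crystals, while an excess gives large, uneven ones.

1. Dry equal droplets of 1 mM salicylate on undosed sections of every organ, in triplicate for each condition. Do not substitute bare glass, where crystals grow differently.
2. Make 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid.
3. Spray 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.
4. For each organ, divide the mean droplet intensity at m/z 137.02 by the value without additive. Compare the background at m/z 154.97 and 248.96 too.
5. Examine the crystals on the tissue by polarized light or electron microscopy.
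6. Choose a fine, even coating whose gain exceeds the replicate scatter. If two tie, take the lower concentration.
7. On dosed sections, check that salicylate has not spread and that 137.02 fragments to 93.03. Undosed tissue should be blank. Extra 93.03 in ordinary spectra would suggest degradation.

If you later need amounts, spray deuterated salicylate with the matrix and calibrate the ratio for each organ. Keep that ratio out of the pilot, because it cancels any enhancement the two compounds share.

The evidence for this window is limited to one spray recipe, and its exact peak is unknown. Your neighboring concentrations will show where it lies on your equipment.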